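The rewards swap, and a volunteer keeps pressing the old button. I read that this gets scored as exploration, since exploring is defined as choosing the option now worth less. The more habitual the person, the more curious they appear.

Calcium imaging has a similar difficulty. In hippocampal slices, neurons expressing the activity gene Fos glow less per spike, for unknown reasons, so in behaving mice their neighbours probably seem relatively busier than they are. Both scores respond to something nobody meant to measure.

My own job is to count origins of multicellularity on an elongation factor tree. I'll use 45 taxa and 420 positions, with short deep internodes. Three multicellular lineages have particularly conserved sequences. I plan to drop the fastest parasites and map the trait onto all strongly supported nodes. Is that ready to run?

I too would be trusting a score across groups unequal in a side trait that can raise it. For habit or glow per spike, substitute conservation; for exploration or firing, substitute relatedness. If those three cluster falsely, I'll undercount origins.

Strong support can unite sequences that merely stayed ancestral while their relatives were pulled together elsewhere. Before mapping, I'll rank divergence independently, using unique substitutions at conserved sites and the parsimony attachments of 100 random sequences. I'll remove branches catching 5% or more and repeat, about four rounds. If that ranking alone predicts the trio, I won't claim a single origin without other genes.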